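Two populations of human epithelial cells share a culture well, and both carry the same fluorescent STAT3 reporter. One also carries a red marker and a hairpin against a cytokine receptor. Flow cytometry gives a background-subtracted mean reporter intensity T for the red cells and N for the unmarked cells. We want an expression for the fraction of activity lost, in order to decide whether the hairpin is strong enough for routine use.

Let T0 and N0 be the corresponding intensities in separate cocultures with a control hairpin. Write T = aT0, where a is the remaining activity, and N = bN0, where b describes any response to the shared medium. Then

(T/N) / (T0/N0) = a/b.

The within-well comparison thus recovers a only if b = 1.

That condition fails in the Drosophila wing disc, where JAK/STAT restricts its own ligand, Unpaired. Anterior depletion of Domeless or Stat92E increases ligand output, lifting posterior signalling enough to switch cell fate. Hence b exceeds one, and the apparent loss, 1 − a/b, exceeds the true loss, 1 − a. A truncated receptor that sequesters ligand avoids this increase, so b depends on the inhibitor chosen.

Estimate the two quantities separately:

Fraction lost = 1 − T/T0.

Neighbour response = N/N0.

The fly biology supplies no numerical b and does not establish this feedback in your cells. Measure ligand transcripts in sorted red cells from both cultures. If they rise and b exceeds one, keep the separate baseline and consider a ligand-trapping inhibitor.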